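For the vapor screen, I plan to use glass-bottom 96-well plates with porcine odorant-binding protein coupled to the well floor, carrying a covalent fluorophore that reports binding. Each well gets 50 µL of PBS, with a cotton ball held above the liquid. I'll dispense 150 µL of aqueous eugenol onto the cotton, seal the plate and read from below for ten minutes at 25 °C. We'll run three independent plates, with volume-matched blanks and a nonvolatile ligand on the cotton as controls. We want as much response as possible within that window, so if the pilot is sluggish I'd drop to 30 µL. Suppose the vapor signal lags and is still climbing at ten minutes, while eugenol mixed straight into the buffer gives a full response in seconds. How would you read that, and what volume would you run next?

A full response within seconds of direct addition shows that the coupled protein binds eugenol and the fluorophore reports it promptly. The lag therefore most likely arises on the way there, as eugenol leaves the wet cotton, crosses the air gap and diffuses through unstirred buffer to the floor.

In a standard well, 50 µL is about 1.5 mm deep. A small molecule takes roughly half an hour to diffuse that far, so a signal still climbing at ten minutes is what I would expect. At 30 µL the depth is about 0.9 mm, and because diffusion time goes with depth squared, that step becomes nearly three times faster.

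The buffer may not be the only bottleneck. Eugenol strongly favors water over air, and some will stay on the cotton or enter the plastic, so only a small part of the dose may arrive during the read. But a slow supply also favors the smaller volume, since the same amount arriving in 30 µL gives about 1.7 times the concentration. You don't need to separate those explanations to choose the next volume.

Drying would be the usual objection to a thinner layer. Here, though, the cotton carries 150 µL of what is mostly water, and the plate is sealed at 25 °C for only ten minutes, so evaporation from the buffer should be negligible. Dripping could imitate vapor delivery, but your nonvolatile ligand would reveal it, and the volume-matched blanks cover optical changes from the lower fill. The remaining risk is that the meniscus draws liquid toward the wall, since 30 µL is near the minimum needed to cover a standard well floor.

I would read the lag, with good confidence, as slow delivery, and run 30 µL next, looking before you add the cotton to see that the centers of the wells stay covered. Expect an earlier rise and a larger response at ten minutes, though it may still fall short of a plateau.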